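A protein chemist might assume that droplets which dissolve today will dissolve tomorrow. Some proteins condense into droplets when a solubility tag is cut off, and the amino acid arginine can disperse them. Left overnight, however, the droplets mature and become harder to rescue.

Molecular biologists meet a similar surprise when clearing spare primers, the short strands that start DNA copying. If the copying enzyme remains in the tube, it extends them into double strands that the cleanup enzyme cannot digest. The mechanisms differ, but in both cases a supposedly finished mixture keeps developing.

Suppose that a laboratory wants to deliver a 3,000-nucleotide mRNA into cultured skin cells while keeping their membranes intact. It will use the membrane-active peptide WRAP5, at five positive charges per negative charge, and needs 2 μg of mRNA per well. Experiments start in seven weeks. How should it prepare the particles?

Peptide and RNA, like the molecules in a droplet, may go on rearranging. Spare peptide, like spare primer, may gradually end up in another form. Since free peptide probably causes membrane damage, mixing at the last minute could catch the preparation at its harshest. The remedy would then be reversed: where the other fields hurry, this laboratory might wait.

Storage time belongs in the recipe. With a shorter message in HeLa cells, limited evidence suggests that particles refrigerated for 30–90 days lose most of their toxicity and still work well. A new cell type and transcript need their own test. The laboratory should mix 3 nmol of peptide per microgram of mRNA now, store the particles at 4 °C for a month, and run them beside fresh ones. It should choose the older batch if less of the enzyme lactate dehydrogenase leaks out and protein output remains adequate.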